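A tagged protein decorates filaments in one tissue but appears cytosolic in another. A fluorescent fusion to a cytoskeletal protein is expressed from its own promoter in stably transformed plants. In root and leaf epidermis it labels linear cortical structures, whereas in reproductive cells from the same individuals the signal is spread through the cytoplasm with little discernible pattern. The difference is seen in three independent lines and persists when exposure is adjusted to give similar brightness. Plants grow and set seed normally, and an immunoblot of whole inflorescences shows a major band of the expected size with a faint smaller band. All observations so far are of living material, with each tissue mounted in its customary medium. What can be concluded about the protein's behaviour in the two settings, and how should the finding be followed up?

You can conclude that the fusion associates with cortical filaments in epidermis, but not yet that the protein behaves differently in reproductive cells. Three lines make an insertion effect unlikely, but tissue and mounting medium are confounded. Matching brightness does not match protein concentration, and normal growth does not show that the fusion is functional.

I would follow up in this order.

1. Swap the media. Image epidermis in the reproductive cells' medium and chamber, and do the reverse where osmotically tolerable, immediately and after 30 minutes. Loss of epidermal filaments implicates the preparation.
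2. Check that the reproductive cells contain intact filaments. Use an independent microtubule or actin marker under identical conditions, or stain freshly fixed tissue. Treating epidermis with about 10 µM oryzalin or 1 µM latrunculin B will tell you which polymer to examine. Stage the cells, as meiocytes, for example, lack a typical cortical array. In Arabidopsis pollen grains, tagged tubulin and EB1 often miss intact microtubules, so use a LAT52-driven, N-terminally tagged MAP4 microtubule-binding domain as the marker there. Marker performance varies between labs, so check it by anti-tubulin staining.
3. Test for cleavage. The faint smaller band could be the main product in cells that make up little of an inflorescence. Blot isolated pollen, or the relevant cells, beside leaf using an antibody against the tag. Enrichment near 27 kDa for a GFP fusion suggests free fluorophore, and a reason to change the linker or tagged end. RT-PCR can check for an alternative transcript.
4. Look for a masked bound fraction. Excess soluble protein or poor optical access can hide filaments, so use thin confocal sections with a high-aperture objective in the weakest line. FRAP recovery much slower than expected for diffusion would support binding.
5. Validate the reporter by complementing a mutant and, if an antibody exists, localising the native protein.

If a full-length, functional fusion stays diffuse beside intact filaments regardless of medium, and the native protein does too, regulated association becomes the best explanation. Phosphorylation or a missing partner would then be worth testing by immunoprecipitation and mass spectrometry from each tissue. Until then, report that filament labelling was not detected in reproductive cells under these conditions.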